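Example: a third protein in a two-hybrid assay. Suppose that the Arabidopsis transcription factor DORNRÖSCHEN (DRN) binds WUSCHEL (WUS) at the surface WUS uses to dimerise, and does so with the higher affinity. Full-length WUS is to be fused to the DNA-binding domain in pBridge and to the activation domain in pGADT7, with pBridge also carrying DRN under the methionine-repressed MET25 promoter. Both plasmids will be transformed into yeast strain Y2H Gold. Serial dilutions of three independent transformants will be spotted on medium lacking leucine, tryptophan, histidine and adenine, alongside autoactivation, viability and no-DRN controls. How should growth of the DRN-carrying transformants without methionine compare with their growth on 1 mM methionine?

Your reporters depend on DNA-bound WUS recruiting the activation-domain copy. Removing methionine induces DRN, which should occupy the dimerisation surface on both fusions and reduce that recruitment. MET25 is somewhat leaky, so the comparison is really between high and low DRN.

A yeast protein could conceivably mediate the change, but it would have to disrupt WUS pairing specifically when DRN is induced. That is unlikely to rival the direct, tighter binding you have supposed. General effects of methionine withdrawal or DRN expression would show in your no-DRN and viability controls.

A more relevant concern is that both proteins are transcription factors. WUS might activate the reporters alone, or bound DRN might supply its own activation domain and replace the signal it displaces. Either would have to sustain growth under stringent histidine and adenine selection to hide the competition. Your autoactivation controls can show this, provided they include the WUS/DRN pBridge with empty pGADT7, both with and without methionine. Strong growth there would mean that the activating region needs removing before the assay can be read.

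With those controls clean, expect the DRN-carrying transformants to grow more weakly without methionine than on 1 mM methionine, fading out earlier in the dilution series. Some growth may remain in the densest spots because competition need not be complete. The no-DRN transformants should grow similarly on both media, as should the viability spots.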